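Most of the new bone around a small hole in a mouse skull grows on the inner surface. A gene deletion reaching only the outer surface and cut edge can therefore seem harmless in a scan of total bone. Measuring each site in tissue sections reveals the loss.

In mice with Fabry disease, enzyme treatment lowers some forms of a kidney lipid but, for unknown reasons, spares others. Summing them narrows the apparent gap between treatments. In both examples, unresponsive material is counted along with the material that changes.

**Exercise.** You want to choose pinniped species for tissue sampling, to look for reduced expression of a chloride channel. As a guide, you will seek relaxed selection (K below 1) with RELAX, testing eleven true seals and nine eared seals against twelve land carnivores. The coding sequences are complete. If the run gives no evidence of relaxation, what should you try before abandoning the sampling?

**Solution.** The test gives several lineages one value, so change in one may be diluted by the others. A relaxed family would match the targeted bone or the responsive lipid, and its relatives would match the unaffected remainder. You could overlook the animals most worth sampling.

The remainder here need not be passive, however. One family can drive a significant clade-wide K above 1 while the other is significantly relaxed, so even apparent intensification is no reason to stop.

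Test the two families separately, having defined them beforehand. Include each family's internal branches, specify the same land carnivores as reference, and leave the other family unlabelled. Correct for multiple tests and compare the K estimates. Relaxation doesn't establish reduced expression, but if one family shows it, report that family separately and sample its species first.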